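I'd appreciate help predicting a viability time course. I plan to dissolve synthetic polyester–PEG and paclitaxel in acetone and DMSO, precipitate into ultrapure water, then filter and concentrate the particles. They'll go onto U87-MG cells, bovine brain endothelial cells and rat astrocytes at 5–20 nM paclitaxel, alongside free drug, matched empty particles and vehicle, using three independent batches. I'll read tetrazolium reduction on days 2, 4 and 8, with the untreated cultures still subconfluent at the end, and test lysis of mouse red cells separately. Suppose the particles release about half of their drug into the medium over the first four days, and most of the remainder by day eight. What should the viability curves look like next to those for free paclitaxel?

The obvious expectation is that the particle curves will lag behind free paclitaxel, with higher viability on day 2, a narrowing gap on day 4 and similar or slightly higher viability by day 8. Empty particles and vehicle should stay near untreated values, and slowly dividing astrocytes will probably respond less than U87-MG cells.

Overgrown controls could fake that convergence by plateauing, but yours remain subconfluent. Rapid particle uptake could shorten the lag, although PEG limits uptake and internalized particles must still release their drug.

The delayed, dose-dependent decline should therefore hold, with the clearest lag at doses where halving the available drug allows cells to keep dividing.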